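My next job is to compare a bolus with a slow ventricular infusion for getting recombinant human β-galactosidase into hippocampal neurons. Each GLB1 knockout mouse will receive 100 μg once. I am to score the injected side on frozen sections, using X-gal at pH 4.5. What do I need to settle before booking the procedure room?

After this dose, hippocampal neurons stain at 48 hours, while at 3 and 24 the blue is around vessel-like structures. An early harvest could make me wrongly write off both arms.

I have only unquantified images to go on, and infusion rate might shift things. For each arm, I'll first take two or three mice at 24 hours and again at 48, staining them together with a neuronal marker plus wild-type and untreated knockout controls. I'll book the cohort for 48 hours and confirm once I've read those slides.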